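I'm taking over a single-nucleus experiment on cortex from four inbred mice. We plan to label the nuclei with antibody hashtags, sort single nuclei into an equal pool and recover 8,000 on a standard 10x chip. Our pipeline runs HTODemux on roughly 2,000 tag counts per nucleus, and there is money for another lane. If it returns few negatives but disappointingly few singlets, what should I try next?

Everyone will suggest clumping, but sorting single nuclei makes that a poor first guess. I'm more interested in a rule that takes every odd result at face value. Applied to a large, mostly normal population, it can collect more mistakes than real oddities. Malaria geneticists overcount essential genes this way when they take each failed knockout as proof that the parasite needs the gene.

My version of the failed knockout would be a spurious second hashtag, which throws out a sound nucleus as a doublet. In lipid-tagged cells, HTODemux and GMM-Demux can make more such calls beyond an optimal depth, probably as background becomes detectable. For antibody-tagged nuclei I can only suspect it, but another lane might lose me more singlets.

I'll test that before spending anything. Loading predicts 6.4% doublets, or 4.8% between mice. I'll downsample tag reads to several levels from 0.1% to 50%, three times each, and run HTODemux and deMULTIplex2 on the same barcodes, including at full depth. If HTODemux climbs past 4.8% as reads increase while deMULTIplex2 holds steady, I'll switch. Then I'll make sure I haven't traded the problem for too few doublets or a heap of unassigned nuclei.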